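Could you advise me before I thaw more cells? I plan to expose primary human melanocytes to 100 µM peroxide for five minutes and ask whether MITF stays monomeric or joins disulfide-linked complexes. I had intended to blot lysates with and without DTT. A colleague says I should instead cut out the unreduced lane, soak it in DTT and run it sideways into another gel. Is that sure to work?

Yes, for seeing which species contain detectable MITF, this diagonal gel works in your system. Without it, you can see the monomer nearly disappear and larger bands arrive, and conclude that most MITF moved upward. Reduction after separation can show that most of the detected protein actually ran near monomer size. Reducing the lysate destroys that information.

It hasn't been validated against an independent measurement of amounts, however, and big complexes may pass into or out of the gel inefficiently. The spots won't tell you percentages of total MITF.

Here is the plan for both treated and control cultures.

1. Before lysing, apply 100 mM N-ethylmaleimide for 5 minutes to cap thiols.
2. Run 30 µg without reductant through a 4–12% gel at 60 V.
3. Keep the excised lane at 65 °C for 15 minutes in 400 µL of 500 mM DTT. Use the full strength, since detection can need 250–500 mM.
4. Set it across a fresh gel under reducing buffer, run at 80 V and immunoblot.

Report signal on the diagonal as monomer and signal underneath as MITF released from complexes.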